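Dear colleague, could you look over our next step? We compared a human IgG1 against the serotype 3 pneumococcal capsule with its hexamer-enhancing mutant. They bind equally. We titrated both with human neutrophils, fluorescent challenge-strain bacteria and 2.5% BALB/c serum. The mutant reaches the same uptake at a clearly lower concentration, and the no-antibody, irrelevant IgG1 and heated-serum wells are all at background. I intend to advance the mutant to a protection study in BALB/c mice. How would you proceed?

Go ahead with the mutant. I would question an advantage like this if it had been measured only in human serum and then used to plan mouse work, because a parent that seems inert with human complement can perform well with mouse complement. Your assay already used serum from the recipient strain, and heating removed the uptake. That mismatch is absent, so you have no reason to repeat the screen or discount the gap on that account.

Choose an uptake level on the rising part of both curves and divide the parent concentration by the mutant concentration needed to reach it. If the parent falls short of that level, state a lower bound. Report the raw curves with the ratio.

For the animals, use an irrelevant IgG1 as the negative control, and compare the mutant with the parent at an equal dose and at roughly three times that dose. Record bacteremia and survival, analyzing males and females separately. Choose the doses through ordinary dose finding, since an uptake ratio is not a validated predictor of protective dose.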